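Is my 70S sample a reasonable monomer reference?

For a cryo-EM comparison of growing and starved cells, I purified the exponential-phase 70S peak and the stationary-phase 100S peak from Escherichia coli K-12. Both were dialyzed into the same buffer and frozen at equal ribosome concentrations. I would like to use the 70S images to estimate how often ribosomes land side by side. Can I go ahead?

Yes, you can. Such a reference becomes unreliable in bacteria with long-form hibernation promoting factor (HPF), where a ribosome bearing an HPF dimer can run at 70S and probably acquire a partner after collection. You are using E. coli, which lacks the long form and builds its 100S particles with ribosome modulation factor and short HPF. That concern therefore does not carry over. Use your exponential 70S sample as the monomer reference, compare areas of similar particle density, and identify dimers in the starved sample by their consistent 30S–30S contact.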